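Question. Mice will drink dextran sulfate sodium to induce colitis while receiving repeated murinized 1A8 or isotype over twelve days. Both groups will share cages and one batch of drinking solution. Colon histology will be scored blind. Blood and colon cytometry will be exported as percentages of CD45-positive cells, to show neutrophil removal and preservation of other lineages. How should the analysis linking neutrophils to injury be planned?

Model answer. Differing gut flora would be the customary concern, but the groups are cohoused.

This analysis seeks only disappearances, and does so in shares of a total. Removing a fraction f inflates all remaining shares by 1/(1−f), so a true expansion is easily waved away as arithmetic while it influences the outcome. Here, unnoticed extra monocytes might maintain or worsen injury, and neutrophils would be mislabeled as unimportant or protective.

In inflamed skin, this antibody can abolish neutrophils while monocytes increase locally and in blood. The cause is unknown, and the colon needs its own check.

Add counting beads, and express both populations per microliter and per fixed area of colon. Analyze depleted-to-control ratios with confidence intervals before the injury scores. Specify in advance that a monocyte rise in either compartment triggers a separately controlled repeat, for example with the less potent rat 1A8, which must itself be shown to lower colonic neutrophils without shifting monocytes.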